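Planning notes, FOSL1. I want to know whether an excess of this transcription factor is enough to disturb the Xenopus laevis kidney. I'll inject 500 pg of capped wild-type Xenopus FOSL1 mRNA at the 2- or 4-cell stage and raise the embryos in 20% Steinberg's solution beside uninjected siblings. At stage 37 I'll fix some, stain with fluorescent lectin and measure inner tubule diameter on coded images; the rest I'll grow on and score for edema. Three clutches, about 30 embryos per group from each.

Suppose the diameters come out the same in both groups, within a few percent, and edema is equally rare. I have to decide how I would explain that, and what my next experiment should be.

If I wrote that excess FOSL1 leaves the kidney alone and later proved wrong, where would the mistake lie? My siblings and coded images would have given a fair comparison, but neither shows that extra protein was present when the kidney needed to see it.

I inject within about two hours of fertilisation, whereas stage 37 comes more than two days later, and edema later still. Injected mRNA typically declines substantially through gastrula and neurula stages. A stable product such as GFP outlasts its message, but wild-type FOSL1 belongs to a family rapidly degraded by the proteasome, with half-lives of roughly an hour to a few hours. I might therefore cover early pronephric specification, yet have little excess left when tubules form and open their lumens, from the late twenties to stage 37. I think that is likely enough to undermine the negative result.

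I could also miss the kidney's precursors, especially by injecting dorsally at the four-cell stage. That is easily addressed with ventral marginal injections and a tracer, although a persistent tracer would say nothing about FOSL1 survival.

I would report that early mRNA injection produced no detectable phenotype, most plausibly because expression faded, and that sufficiency remains untested. Next I would blot tagged FOSL1 at about stages 10, 20, 28 and 37. I would then use a kidney-directed or inducible transgene to supply it during tubule formation, confirm nuclear protein in the pronephros, and repeat the measurements. Simply injecting more mRNA would buy little time and risk early toxicity.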